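When two different things give the same reading, we tend to count one, and to give it the name we expected.

Microbiologists meet this when sizing plasmids on gels. A large circular plasmid stays in the well until a nuclease opens it. It may then land exactly on a linear plasmid of similar length, and two DNA molecules get recorded as one.

Analysts meet it when measuring a minor form of microcystin, a pollutant from algal blooms. Isomers lacking a different methyl group share its mass, column timing and routinely monitored fragments. The identity checks pass, and the reported amount includes them all. In both cases, the measured properties are the very ones held in common.

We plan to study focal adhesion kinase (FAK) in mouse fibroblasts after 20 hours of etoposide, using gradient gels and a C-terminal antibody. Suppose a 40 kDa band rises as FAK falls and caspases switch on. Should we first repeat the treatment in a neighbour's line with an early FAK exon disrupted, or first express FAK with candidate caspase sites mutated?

We too would be naming something from properties that a relative could share. Gel position is our plasmid length, and the epitope is our common fragment. Building mutants assumes the identification is right, and could cost months spent seeking a cut that doesn't explain the band.

The relative here is FRNK, or FAK-related non-kinase, which matches FAK from methionine 693 onward. Genotoxic stress induces it from an internal promoter while FAK disappears by a separate process. That mimics cleavage, even with caspases active. Its whole protein sequence is also present in FAK, so our blot cannot reliably tell it from a fragment, and we should test its ancestry.

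Take the neighbour's line first. Confirm that it lacks full-length FAK but retains the internal transcription unit, and treat it beside wild-type cells. If the band still appears, it needs no parent protein, and it would appear whichever mutant we expressed.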